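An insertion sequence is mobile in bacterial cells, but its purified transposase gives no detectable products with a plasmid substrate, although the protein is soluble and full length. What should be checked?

Check first that the assay can detect what this family actually makes. Many transposases produce only nicks or single-strand joints in vitro and leave the host to finish the job, so an active enzyme can give an unchanged gel. After that, I'd work through these in order.

1. The readout may be too insensitive. Stop reactions with SDS and proteinase K, then use junction PCR or labelled ends on a denaturing gel. Validate the PCR with a synthetic product or DNA from cells where the element moves.

2. The substrate may be wrong. Use a plasmid with both complete ends, in their natural orientation with native flanks, plus any preferred target. Compare supercoiled donor with donor cut once in the backbone before adding protein. Supercoiling helps many transposases pair their ends, but can suppress end joining by a copy-out enzyme of the IS256 family, even one that prefers a supercoiled target for integration. How widely that applies is unknown. IS200/IS605 enzymes need single-stranded DNA, and IS110 enzymes need their bridge RNA.

3. The protein may be inactive despite being soluble. Look for aggregation by gel filtration and nucleic acid contamination by A260/A280, and try a fresh, untagged prep. Confirm that the construct encodes the active form, since IS1 and most IS3 elements need a frameshift product.

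4. The conditions may be unsuitable. Start at pH 7.5 with 1 mM DTT and 5 to 10 nM plasmid, and vary protein from 20 nM to 1 µM, because excess can inhibit. Compare 50 and 150 mM salt, 5 mM magnesium and manganese, and 30 and 37 °C, for one to four hours. Adding 10% DMSO or glycerol sometimes helps.

5. A partner may be missing. Try HU, IHF or a little cell extract, and include any second element protein, such as IstB with ATP for IS21.

The quickest way to narrow it down is a gel shift with an end fragment and competitor DNA. No specific binding points towards the protein or ends, while binding without cleavage points towards metal, topology or partners. Run a catalytic mutant throughout, because contaminating nucleases mimic activity.

If nothing works, test precleaved ends with a supercoiled target to bypass cleavage, and confirm that your exact tagged construct and substrate work in cells.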